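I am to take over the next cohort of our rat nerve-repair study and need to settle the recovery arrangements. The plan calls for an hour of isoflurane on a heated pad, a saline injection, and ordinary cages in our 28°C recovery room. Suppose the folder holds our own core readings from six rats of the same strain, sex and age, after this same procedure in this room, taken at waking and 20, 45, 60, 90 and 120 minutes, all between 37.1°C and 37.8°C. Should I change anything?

I should keep the recovery arrangements as they are. What I would normally worry about is the first hour awake, when rats that were warm during isoflurane surgery can shed 2–3°C in unheated cages at around 21°C. That is why my default would be to put half of each cage over a heat mat.

Here, though, I have direct measurements from the period that matters. They start at waking, are closely spaced through the first hour, and continue to two hours. Every animal stays between 37°C and 38°C without a mat. A lone normal reading at two hours wouldn't persuade me, because a dip could have come and gone, but this series would have caught it. It also comes from the animals, procedure and room that I will be using.

I will use the pad during surgery, carry out the usual postoperative checks, and note the air temperature by the cages. If we introduce a drug, switch strain or move rooms, I will measure again. For this cohort, I will go ahead with ordinary cages.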